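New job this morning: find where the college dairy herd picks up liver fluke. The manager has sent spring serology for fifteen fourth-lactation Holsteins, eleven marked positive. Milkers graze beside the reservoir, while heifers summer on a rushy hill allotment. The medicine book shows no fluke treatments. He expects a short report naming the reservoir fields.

I cannot name them yet. These cows were never dosed, and surviving hill flukes could plausibly account for all eleven, even years later. I need actual antibody values by age, plus faecal results. Middling values sliding downward with few eggs would point to persistence, whereas uniformly high values with strong coproantigen and several shedders would point to reinfection. That distinction rests on few herds, so I will also follow seronegative cows beside the reservoir until housing, checking where they spend their dry periods. I want new seroconversions before blaming those fields.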